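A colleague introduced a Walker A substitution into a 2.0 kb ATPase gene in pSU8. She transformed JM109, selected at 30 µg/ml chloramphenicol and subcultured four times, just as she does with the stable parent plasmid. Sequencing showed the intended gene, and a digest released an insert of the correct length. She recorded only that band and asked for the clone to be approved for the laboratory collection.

Approval should wait until she sizes the backbone. One substitution can make an insert burdensome enough for routine chloramphenicol to select an IS10 insertion just upstream of cat, and JM109 can harbour that element. Both her checks would still pass, but a digest that leaves IS10 whole would show a 3.6 kb backbone instead of 2.3 kb. If it does, she should retransform unaffected DNA and use about 10 µg/ml throughout, after confirming that this inhibits JM109 alone. That precaution has limited evidence behind it, so she should recheck the backbone before depositing the clone.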